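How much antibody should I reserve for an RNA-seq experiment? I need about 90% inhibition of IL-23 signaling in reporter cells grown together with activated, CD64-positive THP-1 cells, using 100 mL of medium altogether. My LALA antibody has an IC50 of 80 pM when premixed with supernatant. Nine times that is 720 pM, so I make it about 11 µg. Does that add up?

Reserve about 220 µg, plus enough for a pilot. Your premixed IC50 probably understates what it takes to intercept cytokine continually released beside reporters. Wild-type IgG1 can stay near baseline by anchoring to CD64, but for LALA you should allow a 5-20-fold rise, to 0.4-1.6 nM. With a Hill slope of one, IC90 = 9 × IC50, giving 3.6-14.4 nM, or roughly 55-220 µg. Your proposed dose might block only half the signal. That multiplier has thin support, so titrate in your actual co-culture before preparing sequencing samples.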